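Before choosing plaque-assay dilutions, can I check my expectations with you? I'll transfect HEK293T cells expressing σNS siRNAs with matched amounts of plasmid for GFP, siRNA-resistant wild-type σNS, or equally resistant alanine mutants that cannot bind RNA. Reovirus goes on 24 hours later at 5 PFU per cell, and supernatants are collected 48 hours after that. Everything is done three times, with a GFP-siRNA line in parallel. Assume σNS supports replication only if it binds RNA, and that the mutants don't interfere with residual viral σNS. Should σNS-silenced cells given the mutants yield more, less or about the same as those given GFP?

Let's go through what we put on these cells. The siRNAs suppress σNS from the incoming virus, leaving a little residual replication. The transfection reagent and plasmid DNA can stress cells and alter infection, but both arms receive matched amounts. GFP adds a translation burden, as does a mutant protein, and neither should shift titres much on a logarithmic scale. GFP is itself silenced in the GFP-siRNA line, but that doesn't touch our comparison within the σNS-silenced line.

The plasmids also make RNA, so could the mutant transcripts soak up siRNA and release viral σNS from silencing? They would have to occupy much of the silencing machinery despite being recoded to escape recognition, which is unlikely.

We might also worry that the mutants accumulate less well than wild type. Under our assumptions, though, they neither help nor hinder, so having less of them changes nothing. An immunoblot matters for later attributing failed rescue to lost RNA binding, but the prediction doesn't depend on it.

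Then there is the inoculum. At 5 PFU per cell, leftover reovirus is stable enough to contribute to the supernatant titre two days later. That could set a floor and shrink the apparent wild-type rescue, but it would be the same floor for GFP and the mutants. Washing after adsorption and keeping a time-zero sample will show us where it lies.

We should therefore expect about the same yield from the mutants as from GFP, with both reflecting residual σNS activity and any carried-over virus. Wild type should give more, although perhaps less than the GFP-siRNA line, because not every cell is transfected. We can use identical dilutions for GFP and the mutants, starting with roughly 10⁻¹ to 10⁻⁶, and extend the series about two tenfold steps for wild-type rescue and the GFP-siRNA line.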